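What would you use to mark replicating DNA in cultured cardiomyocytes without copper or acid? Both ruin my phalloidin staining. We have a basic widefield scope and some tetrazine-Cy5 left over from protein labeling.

I'd use BrdU and expose it with DNase I, which avoids both copper and acid and generally preserves phalloidin staining in well-fixed cells.

Give 10 µM BrdU for about 24 hours, since cardiomyocytes cycle infrequently. Fix in 4% methanol-free formaldehyde for 15 minutes and permeabilize in 0.2% Triton for 10. Start with 50 U/mL DNase I in its magnesium and calcium buffer for 30 minutes at 37°C, then wash, block and stain with anti-BrdU. Add phalloidin and DAPI last. On the first run, include a no-BrdU coverslip and try threefold more and less enzyme, because overdigestion weakens DAPI. If actin suffers, try exonuclease III instead.

Your tetrazine-Cy5 can react with the thymidine analog VdU, but conventional tetrazine dyes label it poorly in double-stranded DNA, so they usually still need acid. I'd save the dye for proteins. If you can get it, the intercalating acridine orange tetrazine AO-6MT detects VdU without acid or copper. It occupies the green channel, so use far-red phalloidin, and pilot it in your cells against a no-VdU control. If you already have EdU, another option is to image phalloidin first, then click and revisit the same fields on a gridded dish, which is manageable for a few samples.

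Widefield is fine for any of these. Include a marker such as cardiac troponin T, since a few fibroblasts can account for many of your positive nuclei, and report the result as DNA synthesis, because cardiomyocytes often replicate DNA without dividing.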